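How many things does one targeted change disable? Immunologists deplete Sec22b to interrupt a supply route inside antigen-presenting cells. Endosomes carrying a peptide-trimming enzyme can vanish too, possibly through misrouting. Since losing that enzyme also impairs presentation, the supply route may be blamed for more than its share.

Yeast researchers remove a reporter's lysines so that stalled copies escape destruction and can aggregate. With green fluorescent protein, the change also reduces accumulation, perhaps through misfolding, and aggregation is under-reported. Each readout may mix the intended effect with an unmeasured one.

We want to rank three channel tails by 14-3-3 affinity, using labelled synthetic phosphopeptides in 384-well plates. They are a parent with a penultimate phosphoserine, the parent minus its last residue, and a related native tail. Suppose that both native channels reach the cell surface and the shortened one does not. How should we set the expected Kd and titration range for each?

Surface delivery also blends several processes, and damage to a part they share lowers them together. The final residue, like Sec22b, supports more than its advertised function: it helps the kinase as well as 14-3-3. Ranking by delivery would put the truncation last, although synthetic peptides bypass its phosphorylation defect.

In one mammalian channel tail, which offers a starting guess for yours, the seeming knockout loses only about 3- to 23-fold in affinity for most isoforms, and can bind more tightly than a functional relative. Related tails can differ a hundredfold.

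1. Estimate the truncation at 3 to 25 times its own parent's Kd, and assume no rank for the relative.
2. Titrate 10 nM of each peptide with 14-3-3 gamma from 1 nM to 100 µM, then add points near each fitted Kd.
3. Compare phosphorylation in a separate kinase reaction, kept short so that rate differences remain visible.
4. If the truncation binds at least as well as the working relative, examine cellular phosphorylation and other partners to explain its failure.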